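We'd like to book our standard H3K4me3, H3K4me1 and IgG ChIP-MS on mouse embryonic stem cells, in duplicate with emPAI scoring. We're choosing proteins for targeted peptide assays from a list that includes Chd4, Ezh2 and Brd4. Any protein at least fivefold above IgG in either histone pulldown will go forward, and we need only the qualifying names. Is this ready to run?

Yours resembles a design in which these marks stand for promoters and enhancers, and such stand-ins mislead where different classes share a signature. Ezh2 is a case in point. It spreads with PRC2 around repressed promoters that have little of either mark, so a slight excess with H3K4me1 can earn it a false enhancer call.

That excess may well appear in your data. To cause an error, though, it has to be translated into a location, and your decision concerns only recovery above background. Ezh2 recovered with either mark is really there, and qualifies on the same terms whichever score is higher. Send the samples as planned. We'll average the duplicates, apply your fivefold threshold and return the names.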